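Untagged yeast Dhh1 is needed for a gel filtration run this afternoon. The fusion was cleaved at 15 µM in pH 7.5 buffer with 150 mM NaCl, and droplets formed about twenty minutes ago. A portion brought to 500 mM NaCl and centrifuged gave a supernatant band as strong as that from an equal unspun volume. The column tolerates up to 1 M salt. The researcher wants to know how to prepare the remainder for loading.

The telling detail is that the supernatant band at 500 mM NaCl matches the unspun band. Its meaning follows from a mass balance. An unspun sample contains dissolved plus condensed protein, whereas the supernatant contains essentially only the dissolved part. For equal volumes, soluble fraction = supernatant intensity / unspun intensity. Here that ratio is about one, so almost nothing remains to pellet.

The ratio stays low when droplets survive added salt. That happens with proteins such as yeast Edc3 and Pat1, which also resist glycerol and condense below 1 µM, beyond the reach of modest dilution. Those call for an arginine screen, ideally within the first hour, since older condensates need more. This Dhh1 preparation has already dissolved in salt, so an arginine screen is unnecessary.

Go ahead and bring the remainder to 500 mM NaCl now, while it is as fresh as the tested portion. Spin it and load the supernatant onto a column equilibrated at the same salt concentration. Check the elution profile for aggregates as usual.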